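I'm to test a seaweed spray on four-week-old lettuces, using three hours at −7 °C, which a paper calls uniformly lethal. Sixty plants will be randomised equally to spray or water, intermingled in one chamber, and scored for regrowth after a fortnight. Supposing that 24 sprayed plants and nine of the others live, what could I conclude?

"Uniformly lethal" makes me pause, since it invites me to take a baseline on trust. Whenever a background is set too low, the missing amount gets added to the estimated effect. Had I assumed zero survival and kept one token control, every naturally hardy lettuce would count as a rescue.

But that error needs an assumed baseline, and mine is measured. Thirty randomised plants get only water and share the same frost. The paper merely chooses my temperature, and its death rate enters none of my sums.

So I'll run the ordinary Fisher's exact test. Survival of 80% against 30% would give p below 0.001, and I'd report that the spray protects under these conditions, by an estimated 50 percentage points.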